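A long fluorescence lifetime in skin cells is easily misread as showing that more of the cofactor NADH is bound to protein. Keratin, however, glows in the same channel with a similar lifetime. The bound share can therefore read high even when the decay curve fits well. In general, a contributor missing from the analysis has its signal assigned to something else.

Exercise

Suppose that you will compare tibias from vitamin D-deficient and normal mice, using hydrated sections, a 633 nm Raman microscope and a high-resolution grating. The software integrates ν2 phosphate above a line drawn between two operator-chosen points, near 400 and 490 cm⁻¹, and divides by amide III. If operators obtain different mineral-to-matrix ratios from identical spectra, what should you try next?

Solution

The calculation allows for just one contributor in a composite material, so any other will be misfiled as either target or background. Apatite corresponds to NADH, and organic matrix to keratin. Matrix signal above the line inflates the mineral, whereas an anchor sitting on it lifts the line and discards phosphate. Either error weighs most on the poorly mineralised, deficient bones. Agreeing on one anchor near 400 cm⁻¹ would merely make the error repeatable.

Unlike keratin, which an extra decay term cannot reliably isolate, this contributor is distinct enough to fit. It forms a shoulder near 393 cm⁻¹, so treat 380–410 cm⁻¹ as neither mineral nor baseline. After fluorescence correction, move any anchors to about 370–378 and 495–505 cm⁻¹. Fit 375–500 cm⁻¹ with an organic Gaussian confined to 388–397 cm⁻¹ and four phosphate Gaussians, limiting their widths so that they cannot swallow the shoulder. Report the sum of the four phosphate areas.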